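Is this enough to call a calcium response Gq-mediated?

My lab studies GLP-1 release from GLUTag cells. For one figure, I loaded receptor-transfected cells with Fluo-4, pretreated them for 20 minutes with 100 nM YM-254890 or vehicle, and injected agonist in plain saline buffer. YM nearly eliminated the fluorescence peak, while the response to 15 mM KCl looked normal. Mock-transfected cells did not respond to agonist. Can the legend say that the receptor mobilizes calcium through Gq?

You measured calcium after agonist alone, and that makes the ordinary reading sound. YM misleads in GLUTag cells when the readout is GLP-1 secretion driven by forskolin/IBMX, because it suppresses that secretion even without the receptor of interest. There you would switch the stimulus to 300 nM of the phorbol ester PMA. Your figure involves no such background stimulation, so nothing needs redesigning.

For each well, calculate (peak fluorescence − baseline fluorescence) / baseline fluorescence and subtract any response to a buffer injection. Express the block as 100 × (1 − response with YM / response with vehicle). Summarize this across independent experiments, and show the KCl and mock-transfected traces alongside it. The KCl response shows that treated cells can still produce a calcium signal, and the mock cells tie the agonist response to your receptor.

Provided the block repeats, write that the receptor mobilizes calcium through Gq/11, since YM does not distinguish those two. Keep the legend about calcium, as any claim about hormone release needs its own measurement.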